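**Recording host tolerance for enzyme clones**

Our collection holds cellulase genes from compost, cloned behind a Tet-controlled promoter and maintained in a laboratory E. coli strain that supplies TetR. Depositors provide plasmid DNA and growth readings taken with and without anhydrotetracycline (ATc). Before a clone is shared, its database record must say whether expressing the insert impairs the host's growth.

1. Transform each clone and empty vector into matched TetR-free cells, using equal DNA amounts. Even abundant ATc can leave enough repression to hide inhibition.
2. Transform uninduced TetR cells too, because normal yields there exclude faulty DNA.
3. Divide each clone's colonies per microgram by the same host's empty-vector yield, which corrects for competence.
4. Record inhibition if the TetR-free ratio repeatedly falls below about 0.01, or ATc reproducibly impairs growth. Either is sufficient.
5. Check that cutoff against replicate controls, because it comes from limited mycobacterial experience.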